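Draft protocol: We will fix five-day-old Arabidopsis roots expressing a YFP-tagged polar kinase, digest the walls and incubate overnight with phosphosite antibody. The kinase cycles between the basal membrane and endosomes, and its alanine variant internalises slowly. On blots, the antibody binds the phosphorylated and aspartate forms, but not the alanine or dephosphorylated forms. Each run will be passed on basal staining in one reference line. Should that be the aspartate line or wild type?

Comments: The pass rule looks for a modified form at the place where total protein accumulates. When a modification accompanies departure, the molecules that stay behind mostly lack it, and those that carry it may be too short-lived to see.

Slow internalisation of the alanine variant suggests that this phosphate marks kinase leaving the basal membrane. A wild-type reference could therefore make you discard sound runs.

Try the aspartate line. Wild type can be unstained exactly where YFP is brightest, probably because its phosphorylated form is a passing internal pool. Your antibody recognises the mimic, whose epitope no phosphatase can remove, so it can stain at that same membrane. This demonstrates detection, though not phosphorylation. Revise as follows.

1. Confirm that mimic staining follows YFP in roots.
2. Stain wild type with and without 10 µM brefeldin A for 30 minutes, checking by YFP that the kinase is trapped inside.
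3. Treat the alanine line and a knockout lacking epitope-sharing relatives identically.
4. Score membrane and interior separately, setting thresholds across independent runs.
5. Once validated, pass runs in which the mimic stains and treated wild type gains YFP-associated internal signal that the negatives lack, even if untreated membranes are blank.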